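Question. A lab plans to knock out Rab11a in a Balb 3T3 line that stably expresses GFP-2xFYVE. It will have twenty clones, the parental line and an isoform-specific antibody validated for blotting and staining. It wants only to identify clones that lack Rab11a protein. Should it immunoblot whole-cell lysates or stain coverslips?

Model answer. All these cells, including the parental control, contain a reporter that binds a functioning membrane component. That can distort a baseline, which matters whenever the answer rests on the property distorted. Expressed 2xFYVE sequesters PI3P and can scatter the pericentriolar Rab11a cluster as Vps34 inhibition does, despite normal transferrin release and even at lower expression.

That may well be happening here. However, the lab is asking whether Rab11a exists, and moving a protein around the cell does not remove it from a whole-cell lysate.

The usual immunoblot is therefore sound, and it handles twenty clones more conveniently than microscopy. Load equal amounts of protein beside the parental sample, include a loading control, and keep the clones that lack the band. The screen needs no probe-free line.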